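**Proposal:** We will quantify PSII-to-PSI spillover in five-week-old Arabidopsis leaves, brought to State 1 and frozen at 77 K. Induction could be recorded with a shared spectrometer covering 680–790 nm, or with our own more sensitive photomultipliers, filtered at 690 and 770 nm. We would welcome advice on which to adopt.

**Review:** A fixed channel cannot reveal how much of its light comes from a second source, so any intruder is counted as signal. In drug screens, some flavonols make red fluorescent parasites seem to survive, probably because retained compound shines into the parasites' channel.

Your intruder is direct PSII fluorescence, which rises during induction and would make you overstate spillover. In leaves it forms a smooth tail that persists beyond PSI's band, so PSI is cleanest near 750 nm and less clean by 770.

Choose the spectrometer. Obtain Fv/Fm at 690 nm and across 730–780 nm, and read PSI where it is lowest. Some PSII light remains even there. Estimate it by fitting the Fv/Fm curve, expressing PSII's fraction as a falling straight line over the measured Fm spectrum, and correct spillover accordingly.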